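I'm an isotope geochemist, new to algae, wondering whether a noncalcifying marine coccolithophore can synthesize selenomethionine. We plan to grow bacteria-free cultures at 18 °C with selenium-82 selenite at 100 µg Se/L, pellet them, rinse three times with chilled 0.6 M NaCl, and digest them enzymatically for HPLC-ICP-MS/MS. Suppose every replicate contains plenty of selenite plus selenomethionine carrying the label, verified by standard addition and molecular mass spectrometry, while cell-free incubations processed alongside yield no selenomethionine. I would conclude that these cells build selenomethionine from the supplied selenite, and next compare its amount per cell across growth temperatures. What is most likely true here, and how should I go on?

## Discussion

The first issue is whether the peak is really newly made selenomethionine. Coelution and plasma interferences can mislead, but standard addition and molecular mass spectrometry make misidentification unlikely. Digestive enzymes can contribute their own selenomethionine, but it would have natural isotope abundances and could not explain selenium-82 enrichment.

The next issue is what made it. Bacteria-free cultures exclude a bacterial partner during growth, and the cell-free incubations argue against chemistry in the medium. The abundant selenite deserves more thought, because it means labeled precursor accompanies the biomass into digestion, a situation those blanks do not fully reproduce. Selenite reacts readily with cellular thiols, but the expected products are selenotrisulfides, elemental selenium and selenide. Selenomethionine requires two specific carbon-selenium bonds, which mild proteolysis is unlikely to create. Microbial growth in the digest is conceivable, but is a less economical explanation for consistent labeling in cleanly handled replicates. The residual selenite more probably reflects adsorption or uptake exceeding assimilation at this generous dose.

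Biosynthesis, meanwhile, has a straightforward route. Algae make their own methionine, and the enzymes involved commonly accept selenium in place of sulfur. The rinse is close to seawater in osmotic strength, and any leakage would lower recovery without creating a labeled amino acid. With no calcite present, there is also no mineral coating to complicate extraction.

The cells very probably do build selenomethionine from the supplied selenite, at least at this concentration, and the temperature comparison should go ahead as planned. Harvest at the same stage of exponential growth at each temperature, and measure cell volume alongside the counts, so that differences in culture age or cell size are not mistaken for differences in assimilation.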